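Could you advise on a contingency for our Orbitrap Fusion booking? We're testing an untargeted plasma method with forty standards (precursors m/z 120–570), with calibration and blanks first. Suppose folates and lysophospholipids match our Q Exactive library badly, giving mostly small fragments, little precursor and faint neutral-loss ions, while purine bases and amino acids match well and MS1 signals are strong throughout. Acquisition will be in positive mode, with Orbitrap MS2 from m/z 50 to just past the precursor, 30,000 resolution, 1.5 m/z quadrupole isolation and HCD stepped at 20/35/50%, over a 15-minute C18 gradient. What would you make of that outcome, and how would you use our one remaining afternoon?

Good calibration, clean blanks and strong MS1 signals would argue against mass error, contamination and poor ionisation, while leaving fragment transmission untested. Folates and lysophospholipids have little chemistry in common, but both lie around m/z 440 to 570, whereas the successful purines and amino acids lie mostly below 210. The failure follows mass, and the missing ions are the heavy ones in each spectrum.

Excess collision energy is the natural reading, since normalised settings do not transfer exactly between instruments and both classes have easy cleavage routes. It remains possible. However, the 20% step should ordinarily preserve some precursor or large fragments, and an afternoon spent lowering energies would be wasted if those ions already exist but never reach the analyser.

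The scan range offers a way for that to happen. The low mass limit influences the RF settings used to trap and transfer ions, and settings that retain m/z 50 confine much heavier ions less effectively, though labs differ on whether this noticeably degrades Fusion spectra. A purine spectrum spans about a threefold range, while a lysophospholipid spectrum spans about tenfold. Small fragments would survive as precursors and neutral-loss ions faded together. MS1 could stay strong because it uses its own range.

The other settings fit poorly. A resolution of 30,000 is ample, and poor quadrupole isolation efficiency would weaken all fragments together. Folate degradation or bad chromatography would not explain strong intact precursors in MS1 alongside the same distortion in lipids.

The leading interpretation is therefore loss of heavy ions caused by starting at m/z 50. Begin the afternoon by running one folate and one lysophospholipid with first masses of 50 and about 150, holding energy and injection time fixed, and compare absolute heavy-ion intensities. If they recover, use a higher first mass for heavy precursors, retain 50 for light ones, and rerun the forty standards, scoring over the range shared with the library. If they do not, spend the remaining time on a descending collision energy series for those two compounds and adopt the best match.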